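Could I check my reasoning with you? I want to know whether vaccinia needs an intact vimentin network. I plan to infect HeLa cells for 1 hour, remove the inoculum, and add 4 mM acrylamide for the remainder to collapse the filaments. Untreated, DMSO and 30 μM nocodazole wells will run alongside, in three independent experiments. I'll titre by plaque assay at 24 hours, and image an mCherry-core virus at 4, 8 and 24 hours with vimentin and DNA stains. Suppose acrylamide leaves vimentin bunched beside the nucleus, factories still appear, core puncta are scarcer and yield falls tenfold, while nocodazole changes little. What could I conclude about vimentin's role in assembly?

Your final titre depends on entry, DNA replication, late protein synthesis, assembly and recovery of infectious particles. Adding acrylamide after the inoculum largely spares entry, but visible factories show only that some DNA was made. The mCherry core protein must then be synthesized before it can form puncta, so fewer puncta could simply mean less protein. Acrylamide reacts with thiols, and 4 mM for 23 hours is ample to deplete glutathione, stress cells and impair translation. Vaccinia maturation also relies on its own thiol redox proteins and a cysteine protease. These routes could readily account for a tenfold loss without involving vimentin.

The nocodazole wells add a second difficulty. Microtubules keep vimentin extended, and prolonged depolymerization usually bunches it near the nucleus too. If your images confirm that while yield holds up, you have collapsed the network without blocking virus production, although the two collapsed states need not be identical.

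You could conclude that acrylamide reduces infectious yield, but not that assembly needs vimentin. Collapse under nocodazole would instead favour the extended network being dispensable. Check those images first, then measure viability, viral DNA and late protein, and titre cell lysates so that retained virions count. The decisive comparison is vimentin knockout and parental cells, each with and without acrylamide. I would expect acrylamide to inhibit in both.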